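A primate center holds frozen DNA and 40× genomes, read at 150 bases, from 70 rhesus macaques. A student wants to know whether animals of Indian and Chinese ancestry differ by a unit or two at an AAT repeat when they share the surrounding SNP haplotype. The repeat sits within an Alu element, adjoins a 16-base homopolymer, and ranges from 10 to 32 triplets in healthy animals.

**1. Every allele fits within a read. Can the genomes supply the counts?**

They cannot be assumed to. Spanning reads per allele are roughly half the depth times (read length − tract length − both flanks)/read length. Allowing 10 bases per flank, the longest allele gets 20 × (150 − 112 − 20)/150, or 2.4 reads, and Alu flanks reduce that further. Standard callers may missize most carriers of longer alleles, though that expectation rests on limited human evidence.

**2. What should the student do instead?**

She should take only SNP haplotypes from the genomes and sequence long-range amplicons, primed in unique flanks, from every macaque. Apparent homozygotes are included because they may hide a missed allele. She can aim for about 3,000 spanning nanopore reads each, run TRGT with fixed boundaries, and inspect reads wherever calls conflict with gel bands or haplotypes.

**3. Does that depth guarantee exact counts?**

No, because systematic basecalling errors do not average away. She needs one basecalling model for both ancestry groups and capillary sizing of a subset.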